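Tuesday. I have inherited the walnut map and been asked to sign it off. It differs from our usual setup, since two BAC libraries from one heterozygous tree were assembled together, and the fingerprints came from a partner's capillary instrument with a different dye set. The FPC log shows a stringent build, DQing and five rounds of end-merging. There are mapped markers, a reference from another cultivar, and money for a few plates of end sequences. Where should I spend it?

My instinct is to check round five, since it had the loosest cutoff. But what would that miss? Repeats can give unrelated clones enough shared bands to join in the first build, whichever instrument reads them. The DQer merely retries at stricter cutoffs, so a strong false join stays, and so do its questionable (Q) clones. I shouldn't dismiss those leftovers, or take comfort if a contig holds at 1e-60.

So I'll divide each contig's Q count by its clone count and sort. Anything over about 20%, or twice our average, gets priority, except tiny contigs with one Q. I'll add linkage-group conflicts, with the Q-rich ones at the very top.

Then I need end sequences spread along each candidate, masked for repeats. I'll accept unique, properly oriented pairs within about two insert lengths. Two or more clones on each of two chromosomes justify a split, and distant clusters on one chromosome need attention too. A lone stray just gets removed.

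Other groups' experience is mixed, so I'll save wells for random low-Q contigs and late merges, and see whether my ranking really finds more errors.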